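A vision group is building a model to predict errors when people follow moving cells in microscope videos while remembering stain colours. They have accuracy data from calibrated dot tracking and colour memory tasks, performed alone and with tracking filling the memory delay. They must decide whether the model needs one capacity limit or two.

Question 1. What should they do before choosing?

Collect trials in which both tasks start together, both probes appear together, and only then is one randomly chosen answer requested.

Question 2. Why are the existing data insufficient?

Tracking inside the memory delay can shift the cost onto memory, even with calibrated tasks and tracking answered first. Apparently unharmed tracking could wrongly suggest two independent limits.

Question 3. Which result should guide the model?

Compare each task's accuracy alone and combined in the new trials. If both decline, model mutual interference, although the shared stage remains unknown.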